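# Compensate both candidate sites before rejecting direct sRNA pairing

When the same bases of a bacterial small RNA (sRNA) match two sites in one mRNA, compensating only the top predicted site can fail even though pairing is direct. The mutant sRNA does not repress the compensated reporter, and the wild-type sRNA still represses slightly. Compensating only the second site also leaves wild-type repression. The usual test therefore seems to rule out direct pairing, yet changing both sites switches specificity to the mutant sRNA.

The likely cause is that the sRNA pairs at both sites, so one repair leaves the other duplex broken. It remains possible that only the top site pairs, and that the second change undoes misfolding caused by the first.

After a failed rescue, search nearby, including upstream of the ribosome-binding site, for another match to the mutated sRNA segment. If you find one, compensate the sites singly and together. For *E. coli* OxyS mutated at bases 76 and 77, change *nusG* at both −15/−16 and −31/−32 from the start codon. The full panel costs two extra reporters. The mutations can shift basal expression, so calculate fold repression against each reporter's own empty-vector baseline.

For another pair with a failed rescue, assay the unaltered, both single-site and combined reporters with empty vector, wild-type sRNA and mutant sRNA. A switch means that an altered reporter responds only to mutant sRNA, while the unaltered one responds only to wild-type. If any altered reporter switches, accept direct pairing, although combined rescue does not prove a second binding site. If none switches, pairing remains unresolved, so examine sRNA levels, leader folding and indirect regulation, and try a different compensatory pair at the top site.

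The need for both changes is established for one OxyS mutant, overexpressed from a plasmid, with *nusG* translational reporters. It may or may not hold for other substitutions, native expression or other pairs. In most other known multisite targets, either site reportedly suffices for regulation.

Single-site compensation is right when it already gives a clean switch, or when each site controls a different gene and you measure one gene's translation. If the mutant sRNA does not accumulate, redesign it, because extra target changes cannot help. But if it accumulates, rescue fails and a second match exists, test the combined reporter before rejecting direct pairing.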